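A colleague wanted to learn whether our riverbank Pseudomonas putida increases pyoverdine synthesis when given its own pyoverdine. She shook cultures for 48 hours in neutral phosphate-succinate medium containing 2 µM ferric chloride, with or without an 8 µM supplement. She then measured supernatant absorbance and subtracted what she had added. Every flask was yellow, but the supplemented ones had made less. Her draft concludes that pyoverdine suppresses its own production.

Repeat the experiment with freshly dissolved ferrous sulfate at 2 µM, added after the pyoverdine, keeping ferric flasks alongside. Ferric chloride leaves these controls iron-limited and highly productive, so a supplement that delivers iron can look inhibitory even while inducing synthesis. The ferrous salt can maintain repression for two aerated days without a chelator, and against that baseline the effect may change sign. This is not established across strains, so verify that untreated ferrous cultures grow with almost no pigment. Otherwise, find the lowest repressing iron concentration before comparing net synthesis.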